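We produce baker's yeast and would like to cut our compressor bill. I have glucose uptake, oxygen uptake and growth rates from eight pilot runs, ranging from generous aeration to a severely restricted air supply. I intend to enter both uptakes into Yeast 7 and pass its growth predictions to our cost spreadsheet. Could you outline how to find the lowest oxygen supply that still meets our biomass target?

When glucose uptake is high relative to oxygen uptake, yeast gets little energy per sugar, so any false energy source in a model inflates growth. Yeast 7 has a loop that probably acts this way, through the unsupported mitochondrial aspartate transporter r_1117. Left open, it could persuade you to buy too little air.

Set that reaction's bounds to (0, 0) throughout. Fix glucose (r_1714) and oxygen (r_1992) at each run's rates, with negative signs, and maximize growth. Plot the prediction errors against the glucose-to-oxygen ratio, alongside those from the unedited model.

Should the low-air runs remain too high, hold the worst at its optimal growth and minimize total absolute flux. Trace loops carrying far more flux than the glucose supply, check their proteins' documented roles, and shut unsupported reactions one by one, repeating all eight runs. Leave ATP maintenance until this is settled.

Once slope and residuals look sound, scan oxygen uptake downward at your planned glucose uptake, staying within the measured range. Cost the lowest value that meets your target, and confirm it in the pilot vessel.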